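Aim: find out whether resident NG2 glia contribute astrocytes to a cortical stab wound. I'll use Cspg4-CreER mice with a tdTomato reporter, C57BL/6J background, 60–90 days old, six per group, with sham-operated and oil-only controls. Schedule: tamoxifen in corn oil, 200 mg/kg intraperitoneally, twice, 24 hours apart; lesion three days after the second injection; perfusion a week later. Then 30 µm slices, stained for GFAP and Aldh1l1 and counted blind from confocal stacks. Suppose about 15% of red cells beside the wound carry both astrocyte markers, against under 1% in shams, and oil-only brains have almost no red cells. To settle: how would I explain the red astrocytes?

The red astrocytes could be descendants of NG2 glia, but they could also be existing astrocytes that were labelled after the injury. This schedule cannot separate the two, so I cannot report 15% as a lineage contribution.

The tracing depends on recombination being over before the wound is made. Is three days enough? Two doses of 200 mg/kg are a heavy load, corn oil releases the drug slowly, and tamoxifen and its active metabolites are lipophilic and can remain effective in brain for roughly a week. CreER would probably still be activatable during the first few days after the lesion. That is when gene expression around the wound changes sharply, and some reactive astrocytes may switch on Cspg4. Even brief expression could turn them permanently red, and a week later they would carry GFAP and Aldh1l1 just as a converted NG2 cell would.

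My controls do not resolve this. Shams have the residual drug but no wound to induce Cspg4, so they would show few red astrocytes under either explanation. Oil-only brains show that recombination needs tamoxifen, but say nothing about when it happened. Two markers and blind confocal counting support the cells' present identity, without revealing their origin.

I will repeat the experiment with at least two weeks, and preferably three, between the last injection and the lesion. Adult NG2 glia keep the label, so waiting costs little. I will include lesioned oil-only mice, and perfuse a group on the day of surgery to confirm that astrocytes start out unlabelled. A further group given tamoxifen just after the lesion would help show how readily injury-induced expression labels them.

If red astrocytes persist at a similar frequency after the long washout, descent from previously labelled Cspg4 cells, most plausibly NG2 glia, is well supported. If they largely disappear, late labelling is the likely explanation.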